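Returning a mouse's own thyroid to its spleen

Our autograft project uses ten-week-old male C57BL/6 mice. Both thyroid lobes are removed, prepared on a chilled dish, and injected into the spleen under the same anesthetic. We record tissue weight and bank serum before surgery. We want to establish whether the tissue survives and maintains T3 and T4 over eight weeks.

1. Position the spleen subcutaneously, with its vessels attached, one week early. This simplifies injection, although it may not be essential.
2. Cut each lobe into about three, trim to 0.7 mm, and stop. This step matters most. Chopping to 0.2 mm for better oxygen supply tends to lose the graft, probably through cutting damage, whereas larger pieces tolerate the roughly two days until blood flow resumes.
3. Take up 1.5 mg in 75–100 µL of 0.75% hyaluronic acid to keep doses consistent.
4. Inject with a 20G needle. The pieces are slightly wider than its channel but yield enough to get through.
5. Change to 0.5 mm and 23G if pilot animals bleed, because the spleen has little depth.
6. At four and eight weeks, assay hormones and section spleens from separate animals, counting follicles at 50–75 µm intervals. Earlier counts can mislead because numbers dip before rising.
7. Inspect pilot grafts for colloid, intact epithelium, and necrosis before scaling up. Findings elsewhere are mixed, and 0.7 mm is not a proven optimum.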